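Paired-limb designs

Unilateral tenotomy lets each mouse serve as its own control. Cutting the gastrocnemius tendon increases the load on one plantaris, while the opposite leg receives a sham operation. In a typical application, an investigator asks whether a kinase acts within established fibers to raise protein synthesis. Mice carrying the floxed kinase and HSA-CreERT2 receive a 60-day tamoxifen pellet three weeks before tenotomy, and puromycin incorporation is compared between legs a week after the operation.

Replace the pellet with five daily injections on days −18 to −14, and supply no drug from tenotomy (day 0) onward. The driver is dependably restricted to fibers only while satellite cells rest. Under load, their differentiating offspring express it as well, and a pellet still releasing tamoxifen may delete the kinase in them. Any resulting fusion failure can depress protein synthesis and imitate a fiber defect. Pairing cannot cancel this error, since it arises in the loaded leg alone.

Early withdrawal allows fusion to restore some expression, which must be quantified. Establish deletion efficiency, e, in unoperated muscle, and locate restored transcripts by in situ hybridization. With N0 and N1 denoting nuclei per fiber on the sham and loaded sides, approximately 1 − e × N0/N1 of myonuclei are unrecombined. Extensive restoration leaves a null result unresolved.

Deletion before fusion is inferred from sparse evidence, and published experience is inconsistent. Investigators should therefore genotype sorted myogenic cells, including those differentiating, between days 3 and 7, and extend the drug-free interval if tamoxifen-dependent recombination appears.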